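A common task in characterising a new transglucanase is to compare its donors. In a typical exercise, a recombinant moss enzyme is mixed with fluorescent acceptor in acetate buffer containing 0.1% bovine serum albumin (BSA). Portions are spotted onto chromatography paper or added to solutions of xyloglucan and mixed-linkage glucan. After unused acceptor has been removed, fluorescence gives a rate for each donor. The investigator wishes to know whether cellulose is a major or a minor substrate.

Dividing these rates straight away could wrongly class cellulose as a minor substrate. A mix with 0.1% BSA can leave activity on paper severely depressed, probably because enzyme becomes fixed to the fibres within reach of few chains. Dissolved donors escape this loss, and neither linearity nor good replication reveals it. About 3% BSA can relieve the suppression with little change to soluble rates.

Begin by preparing mixes with 0, 0.1, 0.5, 1, 3, 5 and 10% (w/v) BSA. Apply a constant 20 µl per 20 mg of paper, and run the full series on both soluble donors as well. Stimulation restricted to paper indicates a surface effect, while stimulation throughout suggests a more stable enzyme. Where titration is impossible, start at 3%.

Next, determine how much enzyme the paper holds back. Incubate each mix, minus acceptor, on paper overnight in a humid chamber, alongside an identical sample without paper. Elute with buffer for about six hours and assay both on a soluble donor. Recovery is the eluate's activity divided by the control's. An increase with BSA supports adsorption.

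Make the donor comparison at the lowest BSA concentration at which paper activity is nearly maximal, and record it with the result. A ratio that continues to drift with BSA is no measure of preference.

Three further factors need control. Paper pretreated with 6 M NaOH can be roughly ten times as effective as untreated paper, so titrate and report both. Temperature should be fixed and stated, because the optimum can differ between donors. Any suspected activator should be tested on top of high BSA, since added protein may merely block adsorption.

These guide values rest on one enzyme, so the dose and gain must be measured afresh. Even the optimised ratio does not establish intrinsic specificity. In cell walls, where hemicelluloses coat the fibres, cellulose's share may be considerably smaller.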